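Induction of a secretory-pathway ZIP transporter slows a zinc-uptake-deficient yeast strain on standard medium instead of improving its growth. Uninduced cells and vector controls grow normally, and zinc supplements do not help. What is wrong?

Probably nothing is wrong with the transporter. An ER or Golgi ZIP moves luminal zinc into the cytosol, which may overload it even in this strain. Spot on induction medium with the cell-permeable chelator TPEN (20 µM, less if vector controls struggle). Better growth of the ZIP strain itself suggests cytosolic zinc excess, though TPEN also binds other metals. Then compare with an equally expressed transport-dead mutant:

- If the mutant grows normally, transport causes the slowdown. Without TPEN rescue, consider luminal zinc depletion. Rescue by about 100 µM manganese would point to manganese loss instead.
- If the mutant also slows growth, suspect membrane protein overload, and use a low-copy plasmid, a weaker promoter or 25 °C.

Both can trigger the unfolded protein response, so that alone won't distinguish them. Transport-dependent inhibition is itself a useful activity assay. For evidence specific to zinc, look for reduced Zap1 reporter activity a few hours after induction.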